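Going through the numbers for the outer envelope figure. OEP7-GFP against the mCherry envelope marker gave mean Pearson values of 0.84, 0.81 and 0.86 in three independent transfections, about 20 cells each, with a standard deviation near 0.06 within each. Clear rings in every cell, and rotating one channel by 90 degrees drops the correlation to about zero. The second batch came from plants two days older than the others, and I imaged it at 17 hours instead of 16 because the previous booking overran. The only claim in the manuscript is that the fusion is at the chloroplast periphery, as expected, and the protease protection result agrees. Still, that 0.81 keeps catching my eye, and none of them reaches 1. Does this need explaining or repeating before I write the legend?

No, it needs neither explaining nor repeating. Means of 0.84, 0.81 and 0.86 are close agreement for independent transfections. One of the three has to be lowest, and a range of 0.05 is ordinary variation between preparations. Two days of plant age and an extra hour of expression are minor differences, and these data give no reason to attribute the 0.81 to either.

You shouldn't expect a value of 1, either. Photon noise, background and slight offsets between channels all lower Pearson's coefficient, especially for a structure as thin as the envelope, so even two labels in the same membrane fall short. The rings in every cell support the peripheral location, the rotation control argues against chance overlap, and protease protection provides independent evidence. That is ample for your claim.

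Keep all three experiments and treat the transfection as the replicate. I'd plot the individual cells as small points, coloured by experiment, with the three means on top. No significance test is needed.

The legend could read: "OEP7-GFP localizes to the chloroplast periphery and colocalizes with the mCherry envelope marker. Pearson's correlation coefficient was 0.84 ± 0.03 (mean ± SD of three independent transfections, approximately 20 cells each). Rotating one channel by 90° reduced the correlation to approximately zero."

In the methods, give the range of plant ages and say that cells were imaged 16 to 17 hours after transfection.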